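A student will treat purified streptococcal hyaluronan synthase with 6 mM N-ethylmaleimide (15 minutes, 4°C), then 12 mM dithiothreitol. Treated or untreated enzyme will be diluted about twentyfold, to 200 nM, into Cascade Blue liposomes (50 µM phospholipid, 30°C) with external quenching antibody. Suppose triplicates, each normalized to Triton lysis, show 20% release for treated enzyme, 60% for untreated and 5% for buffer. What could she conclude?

I first want to know what differs between the two enzyme samples besides modified cysteines. Assuming they come from the same preparation and are equally diluted, any purification detergent is shared. The treated one also brings reagents, but the excess dithiothreitol consumes the N-ethylmaleimide, leaving roughly 0.3 mM adduct and up to 0.3 mM free dithiothreitol in the assay.

Could those make the liposomes leak? Small polar molecules at that concentration are unlikely to, and extra leakage would make the inhibition look smaller. Could they distort the fluorescence? A constant proportional quenching of the dye cancels when each sample is scaled to its own starting signal and Triton endpoint, and I would expect little quenching at this concentration anyway. Dithiothreitol might reduce some antibody hinge disulfides, but that generally leaves binding intact, and weaker antibody quenching would affect the Triton endpoint too. To turn 60% into 20%, it would have to suppress the response about threefold during the run while sparing the endpoint, which I find implausible.

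I also wonder whether the buffer subtraction removes all the background. It misses any leakage from detergent accompanying the enzyme. However, that leakage should be similar in both enzyme samples, so it could contribute to the residual 20% but would not explain the 40-point gap.

I think she can conclude that the treatment substantially inhibits dye release by the synthase preparation. Release above buffer falls from 55 to 15 percentage points, which is about 73% inhibition, and reagent carryover is an unlikely explanation. This supports a protein-dependent process sensitive to cysteine modification. It is consistent with passage through the synthase, although it does not show that the cysteines line a pore, since modifying them could also alter the enzyme's conformation or its insertion into the liposomes.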